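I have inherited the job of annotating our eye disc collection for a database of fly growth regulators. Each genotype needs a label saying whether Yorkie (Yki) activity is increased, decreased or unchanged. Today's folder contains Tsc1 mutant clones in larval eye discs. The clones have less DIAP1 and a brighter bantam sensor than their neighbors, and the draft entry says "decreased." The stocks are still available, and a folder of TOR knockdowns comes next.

I cannot approve that label yet. Losing Tsc1 hyperactivates TOR, and in wing discs high TOR lowers both DIAP1 protein and bantam activity without detectable loss of Yki activity. Both oppose apoptosis, so one response favoring death could explain both images. The evidence is thin and the mechanism unknown, so I need to test what happens in the eye.

My priority is transcription. I will cross in fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter, comparing clones with neighbors at the same position relative to the furrow. Yki knockdown will tell me whether each reporter can reveal a decrease there. If DIAP1 protein drops while validated reporters hold steady, regulation probably bypasses Yki.

I will interpret localization and S168 phosphorylation only beside those results. That matters for the next folder too. In the wing pouch, low TOR makes Yki more nuclear and less phosphorylated even as binding and transcription fall. That accumulation does not appear to extend to the eye, so I should not expect it.

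If readouts conflict, I will measure enhancer occupancy by chromatin immunoprecipitation, with IgG, an unrelated locus and Yki knockdown as controls. I will need mostly mutant tissue. My starting point is the wing requirement of 150–200 discs per genotype, where normal diap1 enrichment is only two- to threefold. For low TOR, I can induce inhibition throughout grown discs 8–10 hours before dissection.

I will also stain Tsc1 clones for active caspase and restore DIAP1 or bantam at levels that cause no overgrowth alone, to see whether death conceals growth.

The label becomes "decreased" only if reporters fall, ideally with lower occupancy and unchanged unrelated genes. Today I will enter: "DIAP1 protein and bantam activity are reduced. Yki activity is unresolved, with a Yki-independent cause favored by analogy with the wing."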